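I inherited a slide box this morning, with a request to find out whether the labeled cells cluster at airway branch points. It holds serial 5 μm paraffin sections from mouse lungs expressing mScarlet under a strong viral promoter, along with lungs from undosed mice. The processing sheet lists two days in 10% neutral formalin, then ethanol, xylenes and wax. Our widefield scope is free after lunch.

A cell crammed with mScarlet can lose much of its fluorescence in processing and still be visible. If I automatically immunostain, I'll spend two days and may cook away usable signal during retrieval. I'll give an hour to looking first.

I'll run one labeled slide beside an undosed one. They need about 60°C until the wax turns liquid, two 3-minute xylene baths, and about 3 minutes apiece in 95% ethanol, 75% ethanol and distilled water. Then they go straight into aqueous DAPI antifade.

I'll navigate to branch points by DAPI and shoot red right away, with the brightest cells almost saturated and identical settings for the control. Real signal should fit cell outlines and clearly beat undosed epithelium. Anything also glowing green is suspect.

The evidence is only qualitative, and other labs haven't always seen bright reporters survive, so I'll check a known expressing sample against its immunostained neighbor. Lots of extra stained cells would mean I'm undercounting. Weak or empty sections get their neighbors stained too, before I call anything negative.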